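A hurried researcher, hunting for the metabolite behind a drug's effect, might cross off everything that declines inside treated cells. Yet the active molecule can be among those rejects, possibly because the cells export it into the medium, where dilution hides it.

Ranking immune cells by a surface fat transporter can go just as wrong. Among chilled macrophages from the mouse abdomen, those displaying less transporter take up more fat when warm, possibly by bringing out internal reserves. Both mistakes treat what is present in one place as a measure of activity.

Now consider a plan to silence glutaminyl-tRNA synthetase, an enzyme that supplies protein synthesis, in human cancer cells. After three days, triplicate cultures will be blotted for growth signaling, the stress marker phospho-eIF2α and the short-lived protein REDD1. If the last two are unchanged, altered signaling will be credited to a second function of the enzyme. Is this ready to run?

Once again, an inventory is standing in for a rate, although inventories depend on removal too. REDD1 is continually removed, as the metabolite may be. Phospho-eIF2α, like the surface stain, gives a partial view, reporting just one of translation's brakes. Nobody knows exactly why, but both can look normal when this knockdown has eliminated about 70% of protein synthesis. The plan could announce a second function while overlooking failure of the first.

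It needs a direct measurement for every enzyme silenced. On day three, give a two-hour pulse of radioactive methionine and cysteine, and compare incorporation into protein with that in control cells. If it drops, impose an equally deep, three-day slowdown with cycloheximide, and separately with a different inhibitor, lactimidomycin. Should these reproduce the signaling change, reduced translation could explain it.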